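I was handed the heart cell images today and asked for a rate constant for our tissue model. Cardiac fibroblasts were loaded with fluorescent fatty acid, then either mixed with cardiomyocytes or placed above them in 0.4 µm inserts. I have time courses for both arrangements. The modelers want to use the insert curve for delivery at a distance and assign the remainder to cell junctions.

Lipid travels in carriers of very different sizes, and some are wider than these pores. Albumin and exosomes fit through, but large microvesicles and droplets may not. If I simply subtract the curves, I could credit junctions with everything the membrane stopped.

So I need unfiltered conditioned medium run beside new inserts at matched cell ratios. I'll give labeled, washed fibroblasts 24 hours in dye-free medium, spin that at 300 × g for five minutes, keep whatever lipid floats, and look for stray cells. It must go on fresh. I'll image at 6 and 24 hours, with the last wash as my carryover control.

The formats deliver different doses, so I'll also filter half the batch at 0.4 µm and calculate 1 − (filtered / unfiltered) from background-subtracted intensities. Filtering albumin-bound probe alone should expose simple sticking.

If only unfiltered medium works, the model needs a contact-free route that the insert curve misses. I still won't have measured carrier size, so I'll leave that route unnamed until we image isolated particles. The fit can wait.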